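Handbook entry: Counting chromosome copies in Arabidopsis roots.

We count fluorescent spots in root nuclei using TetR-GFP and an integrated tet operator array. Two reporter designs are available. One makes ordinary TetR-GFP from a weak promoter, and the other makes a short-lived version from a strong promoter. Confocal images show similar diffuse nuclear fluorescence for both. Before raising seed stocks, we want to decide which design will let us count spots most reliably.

1. Start with the stable, weakly expressed protein. Similar backgrounds indicate similar free concentrations, but the short-lived protein can also be destroyed while bound, leaving more operators empty.
2. Consider how long the protein stays bound. The degradation rate constant kdeg adds to the dissociation rate constant koff, multiplying apparent Kd by 1 + kdeg/koff. Expect little penalty if dissociation is much faster or the array is saturated.
3. Image seedlings spanning several expression levels with fixed settings, and include untransformed roots, because autofluorescence inflates background.
4. Plot background-subtracted spot intensity against surrounding nuclear intensity for each design, and compare them at matched background. Losses can exceed tenfold for LacI in yeast, but that may not transfer to TetR in plants. A degron may also obstruct binding, so half-life cannot replace this measurement.
5. Keep the dimmest line whose spots approach the plateau, since it gives nearly full signal with the least haze.
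6. Replace a faint reporter before lengthening exposures. When background shot noise dominates, a tenfold dimmer spot needs about a hundredfold longer exposure.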